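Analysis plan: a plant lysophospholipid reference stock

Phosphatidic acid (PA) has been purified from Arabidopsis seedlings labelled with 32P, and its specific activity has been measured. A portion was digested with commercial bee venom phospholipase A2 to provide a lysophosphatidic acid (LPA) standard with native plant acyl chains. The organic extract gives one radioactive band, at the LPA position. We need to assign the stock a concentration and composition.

We will calculate concentration from recovered LPA counts, divided by the PA's decay-corrected specific activity and the stock volume. PA disappearance could overstate it, because suspected phosphatase contamination in this enzyme can convert LPA to unlabelled monoglyceride while the 32P escapes into the aqueous phase. No typical loss is established, so we will measure aqueous phosphate counts against a no-enzyme control after removing LPA with butanol. We will also look for monoglyceride on a primuline-stained neutral lipid plate. Only if both are negligible will the stock be labelled LPA plus fatty acid.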